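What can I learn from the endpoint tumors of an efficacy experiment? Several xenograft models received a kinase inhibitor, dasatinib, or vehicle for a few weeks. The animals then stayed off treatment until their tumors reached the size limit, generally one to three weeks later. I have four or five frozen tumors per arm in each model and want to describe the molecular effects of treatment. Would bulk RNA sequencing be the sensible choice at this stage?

Best answer: Measure phosphotyrosine first. Signaling need not recover when the drug clears, and after a long dasatinib course it can stay suppressed throughout your collection window. Sequencing may find no response shared among models even when that suppression is present in all of them.

Tag the peptides isobarically, enrich by phosphotyrosine antibody and then metal affinity, and adjust loading with the immunoprecipitation supernatant's channel medians so that a general decline survives normalization. Convert each site to log2(treated intensity / mean vehicle intensity) using controls from the same model. Test across models with Benjamini–Hochberg correction and look at each model's direction.

Expect Src family kinases to fall together with their substrates and with other targets, including DDR1 and ephrin receptors. Kinase enrichment on the decreased proteins helps confirm the pattern. Keep tumors that regrew, because they can carry it too, which also means it cannot prove growth dependence.

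This expectation rests on sparse evidence and may not hold for other inhibitors or short courses. Plot your ratios against days since dosing for a first check.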